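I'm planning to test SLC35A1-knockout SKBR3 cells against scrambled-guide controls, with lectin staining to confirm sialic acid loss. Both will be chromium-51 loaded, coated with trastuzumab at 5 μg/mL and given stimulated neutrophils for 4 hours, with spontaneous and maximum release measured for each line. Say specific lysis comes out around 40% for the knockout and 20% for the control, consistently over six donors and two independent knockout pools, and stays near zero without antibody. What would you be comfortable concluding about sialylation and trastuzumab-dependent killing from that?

Let's follow the cells through the assay and ask what else could double the release. We start with chromium. The knockout might load differently or be leakier after washing, but we measure spontaneous and maximum release for each line, which corrects for both provided spontaneous release is modest. Near-zero lysis without antibody also tells us that stimulated neutrophils aren't simply destroying fragile cells. The lectin, used on a separate aliquot, never enters the assay.

Next comes the coating. Could losing sialic acid change how much trastuzumab binds? It could, but SKBR3 carries roughly a million or more HER2 molecules per cell, trastuzumab recognises a protein epitope, and 5 μg/mL, about 33 nM, is near saturation. To explain doubled killing on such densely coated cells, we would probably need a large increase in bound antibody, whereas a small shift is much more likely. Staining both lines for bound trastuzumab would document that easily. The knockout also leaves the antibody's own Fc glycans untouched.

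Finally, SLC35A1 loss removes sialic acid broadly, reducing surface charge and exposing galactose as well as removing Siglec ligands. That limits which mechanism we can name, but all of these are consequences of losing sialylation.

With lectin confirmation, two pools and six donors, we can comfortably conclude that tumour-cell sialylation restrains trastuzumab-dependent neutrophil killing of SKBR3, and that removing it roughly doubles lysis under these conditions. Attributing this to Siglec-9 or another particular receptor would take a blocking experiment.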